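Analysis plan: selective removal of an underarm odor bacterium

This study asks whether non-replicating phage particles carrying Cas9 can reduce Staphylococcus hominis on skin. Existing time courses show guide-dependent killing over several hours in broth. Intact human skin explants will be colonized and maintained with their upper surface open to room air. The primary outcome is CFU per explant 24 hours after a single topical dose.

Counts fall only after recipient bacteria express the payload, which probably requires sustained moisture. Because a small buffer dose dries in approximately 15 minutes, the primary comparison will use one part particle stock in four parts antimicrobial-free hydrogel, checked for compatibility with particles and bacteria. A pilot will confirm that surfaces remain wet throughout the broth killing time. The effect will be mean log₁₀ CFU with non-targeting gel minus that with targeting gel. This approach is untested for this species and particle type, so matched buffer groups will assess the vehicle's contribution.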